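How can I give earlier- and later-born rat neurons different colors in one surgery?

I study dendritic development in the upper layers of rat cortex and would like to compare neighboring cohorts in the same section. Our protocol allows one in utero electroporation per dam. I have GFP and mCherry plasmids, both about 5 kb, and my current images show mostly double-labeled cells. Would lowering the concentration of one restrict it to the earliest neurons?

Make the plasmids very different in length, and expect the larger to favor the later-born, superficial neurons. Lowering one concentration mostly makes that color sparser or dimmer.

Tissue appears to behave like an electrophoresis gel. Small, supercoiled DNA penetrates to older cells moving away from the ventricle. Large DNA stays near the ventricular surface, where progenitors make neurons that later migrate past the others. That reverses the order you would predict from dilution.

For distinct colors, use a small Cre-switchable two-color reporter at about 2 µg/µL and a much larger Cre plasmid at about 15–25 ng/µL. Check both uncut on a gel for supercoiling. Titrate each Cre stock toward equal color counts, comparing doses between hemispheres, since around 150 ng/µL can eliminate the unswitched color. Switched cells should tend to lie nearer the pia.

Expect overlapping bands, with means a few tens of micrometers apart in mice. That evidence is limited, so pilot it in rats. Compare soma depths between colors within each brain, treating animals as replicates.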